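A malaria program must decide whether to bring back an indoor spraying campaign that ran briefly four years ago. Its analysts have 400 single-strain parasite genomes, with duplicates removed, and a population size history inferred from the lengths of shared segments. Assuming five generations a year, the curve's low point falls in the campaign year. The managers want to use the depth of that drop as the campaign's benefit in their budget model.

The benefit estimate requires a real drop, so consider how the curve arises.

Two genomes with an ancestor g generations back are separated by 2g meioses. Each contributes one crossover per 100 cM on average, giving a mean segment length of 100/(2g) = 50/g cM. Generation 20 corresponds to 2.5 cM, and generation 1 to 50 cM.

However, IBDNe fits one history to all lengths together, so excess sharing at one age can distort another. Segments younger than 1.5 generations can thus contribute to a dip near 20 without any calling error. Since 50 far exceeds 4, moving the cutoff from 2 to 4 cM preserves them while sacrificing information about older generations.

Removal must therefore target age. In a matched, smooth simulation, delete those young segments and same-pair calls overlapping them, and compare fits. Experience across labs is mixed, so verify that the dip shrinks.

Real ages are unknown, leaving the unvalidated proxy r = total shared length / map length. Prune at several r thresholds through 0.25 to 0.5, calibrating in simulation to avoid inflating recent sizes. Keep the dip out of the budget unless independent data, such as prevalence surveys, confirm a decline.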